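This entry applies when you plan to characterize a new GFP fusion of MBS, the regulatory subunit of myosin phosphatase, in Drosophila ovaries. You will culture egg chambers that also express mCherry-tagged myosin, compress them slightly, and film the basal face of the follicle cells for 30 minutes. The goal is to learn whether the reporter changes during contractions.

1. Place a small medial box where myosin accumulates, anchored to the cell. MBS oscillates there, about a minute behind myosin.
2. Measure both channels in the box and across the entire basal outline. The outline's MBS average stays almost level, so alone it makes a working reporter look unresponsive.
3. Correct bleaching, divide each trace by its mean, and overlay them to compare the scales.
4. Repeat with an inert fluorophore, since contraction and focus shifts can mimic recruitment.
5. Judge the reporter's pulsing and timing from the box.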